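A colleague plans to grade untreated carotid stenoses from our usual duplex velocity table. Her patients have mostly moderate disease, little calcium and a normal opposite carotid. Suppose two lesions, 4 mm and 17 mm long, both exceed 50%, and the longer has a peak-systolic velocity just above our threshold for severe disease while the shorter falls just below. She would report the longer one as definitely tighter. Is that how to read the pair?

Her table is the right starting point, but "definitely" goes too far. In de novo carotid stenoses of at least 50%, longer lesions can show slightly higher velocities, even though their added resistance suggests slower flow. The 17 mm lesion may therefore look tighter than it is. Whether length itself is responsible is unsettled, since long plaques may simply be narrower or more irregular. Lumen area tracks velocity more closely than length does, so her ranking could still be correct.

Results differ between labs, and she needs a local check before adjusting anything. Using cases with independent imaging, perhaps 200–300 lesions, she should regress log peak-systolic velocity on log minimal lumen area and log total length. A correction would need a clearly positive length coefficient, better grading than velocity alone in held-out patients, and duplex lengths that agree with angiography.

Downgrading without that evidence could deny someone needed treatment. She should keep both grades, record both total lengths, and confirm these borderline lesions with other imaging before saying which is tighter.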